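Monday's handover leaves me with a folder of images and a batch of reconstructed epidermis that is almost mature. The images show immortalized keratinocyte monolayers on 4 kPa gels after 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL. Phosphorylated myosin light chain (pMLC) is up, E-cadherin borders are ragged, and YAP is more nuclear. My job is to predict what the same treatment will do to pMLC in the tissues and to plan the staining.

Images like these come from cells that all pull on matrix adhesions, which inflammation enlarges. Above the basal layer of tissue, cells depend on junctions, and their border pMLC seems to build with differentiation. These cytokines impair both. That explanation is unproven, but my prediction is that tissue pMLC will fall by 24 hours. The gels give me no reason to expect a rise, because monolayers keep their increase across 0.5–50 kPa.

I will begin by mapping untreated sections. Phospho-Ser19 should be cytoplasmic and strongest basally, while phospho-Thr18/Ser19 should outline spinous and granular cells. After treatment, I expect both to dim and the outlines to break.

Next I will measure mean intensity across the epidermis, subtract background, and examine individual layers and border continuity. I will divide treated by control separately for gels and tissues. There is no established fold change, so independent pilot cultures must supply my effect size.

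I also need keratin 10 for differentiation, and E-cadherin and β-catenin for junctions. I will measure the proteins, since junctional transcripts may stay flat, and add a 48-hour harvest, when protein loss should be clear.

For YAP, I will divide mean nuclear intensity by adjacent cytoplasmic intensity, both corrected for background. Nuclear entry and ragged junctions should recur in tissue, but neither tells me that pMLC rose.

To separate junction effects from motor effects, I will compare inhibitors. Blebbistatin and Y-27632 need inhibitor-only controls, since they themselves disrupt junctions and raise nuclear YAP in monolayers. The ROCK2 inhibitor KD025 at 20 μM should protect tissue junctions and limit nuclear YAP with little change in diphosphorylated MLC, though it may have other targets.

If staining drops, I will confirm stimulation through IL-8 induction and increased pMLC in parallel monolayers. The reversal rests mainly on staining in one line, so my pilot must test it, and I will make no claims about force.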